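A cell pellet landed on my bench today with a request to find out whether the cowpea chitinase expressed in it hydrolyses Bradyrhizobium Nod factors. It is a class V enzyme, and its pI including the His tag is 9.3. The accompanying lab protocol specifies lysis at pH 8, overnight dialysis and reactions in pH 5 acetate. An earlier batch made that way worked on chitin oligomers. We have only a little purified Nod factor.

I should extract at pH 7.5, add glycerol and neutralise immediately after elution, and test the fresh protein at pH 7. Our usual protocol could waste scarce substrate on a false negative, however well it works for chitin. Instability near the pI and an acidic assay are both possible culprits, so I'll avoid both.

First I'll check how much 500 mM sodium acetate, pH 4.0, brings a mock eluate to pH 7.0, expecting roughly 0.47 volumes. After cold lysis and washing, I'll elute in 1.5 resin volumes of 50 mM sodium phosphate, 300 mM NaCl and 600 mM imidazole, readjusted to pH 7.5. An equal volume of glycerol and the acetate go in at once.

I'll estimate concentration against BSA on a gel and dilute directly to 0.25 µg/mL, which thins out the imidazole without dialysis. Enzyme and empty-vector tubes each get 60 µM Nod factor in 25 mM potassium phosphate, pH 7.0, for 12 hours at 37 °C before product analysis.

One enzyme is the only precedent. If no fragments appear, I'll try pH 5, 6 and 7 side by side before answering.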